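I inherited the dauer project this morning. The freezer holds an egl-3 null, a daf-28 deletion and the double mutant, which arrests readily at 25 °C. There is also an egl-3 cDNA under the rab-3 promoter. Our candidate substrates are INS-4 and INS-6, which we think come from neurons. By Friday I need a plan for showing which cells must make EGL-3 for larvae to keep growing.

I could inject the neuronal plasmid and stop, but success wouldn't locate the requirement. Convertases pass through the secretory pathway and might meet precursors after release. For this phenotype, gut expression can rescue as well as neuronal expression or better, even with substrates detectable only in neurons. Support for that is thin, though, and labs differ for unknown reasons. Oxidant survival, for example, is restored from FLP-1 neurons and not from gut. I need to check our own strains.

1. I'll keep the daf-28 deletion throughout. Losing the convertase alone can look normal, probably because agonists and antagonists disappear together.

2. I'll map the enzyme and each insulin separately, using reporters that preserve genomic context.

3. I'll express egl-3 in neurons, gut and muscle. Muscle normally lacks it, so that line tests action at a distance. Any of the three might work, which leaves non-transgenic siblings as my negative control.

4. I'll compute rescue as (M − T)/(M − B), where M is the dauer fraction in the double mutant, T in transgenics and B in daf-28 alone. I'll measure expression before calling one tissue better.

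5. I'll check the promoters with the cell-bound receptor DAF-2 in a daf-2 mutant. I expect rescue from gut only. Rescue with the other promoters would make me suspect leakage.

6. If a distant tissue works, I'll delete ins-4 and ins-6 to see whether it depends on them. I'll also blot tagged insulin from rescued worms beside enzyme-null and uncleavable controls. I need reducing and non-reducing gels, since a terminal tag can miss a failed distal cut once the disulfides are broken. Even then, cleavage outside cells remains an inference.

7. I'll remove endogenous egl-3 from neurons, gut and both, and repeat the rescues at single copy.

The last step answers the question I was actually given, so I'll start building those strains first.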